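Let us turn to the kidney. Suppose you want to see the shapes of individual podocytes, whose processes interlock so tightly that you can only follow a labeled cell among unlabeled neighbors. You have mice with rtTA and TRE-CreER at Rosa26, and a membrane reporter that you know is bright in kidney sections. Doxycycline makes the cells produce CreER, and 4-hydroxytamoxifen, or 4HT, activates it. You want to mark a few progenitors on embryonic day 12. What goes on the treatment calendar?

You probably wrote doxycycline on day ten. But a Tet promoter that stays off in the young embryo may become impossible to induce later, most likely through epigenetic silencing. Then there is no CreER, and piling on 4HT achieves nothing.

For the retina, the remedy is to begin on days two to four. Beyond about day five you get almost nothing, and from conception you get some recombination without 4HT. The evidence is slim and may not carry over to kidney, so your first experiment compares a day-three start with a day-ten start, counted from the plug.

Try 1 mg/mL in the water until day thirteen, and give both groups the same single intraperitoneal 4HT dose on day twelve. Include doxycycline alone for background, and doxycycline from conception plus 4HT as your positive control. Then fix the better schedule and titrate 4HT until cells stand apart. Divide the kidneys you need by the fraction that prove usable, and collect at least that many across litters. And when a kidney is blank, check the calendar first.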